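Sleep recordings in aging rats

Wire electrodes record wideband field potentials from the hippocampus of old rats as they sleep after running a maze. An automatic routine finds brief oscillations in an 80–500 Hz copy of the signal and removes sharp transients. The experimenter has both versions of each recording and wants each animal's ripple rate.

Passing the filter does not establish an event's frequency. Brief gamma bursts are spectrally broad enough to cross even a steep 80 Hz edge, and transient rejection spares them. They can make up something like a fifth of detections, though you must measure your own share. At each event's envelope maximum, compute the spectrum of the unfiltered signal. After handling line noise, search for the peak from 60 Hz or lower up to 500 Hz. Count peaks from 80 to under 250 Hz as ripples, and tally slower and faster events separately.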